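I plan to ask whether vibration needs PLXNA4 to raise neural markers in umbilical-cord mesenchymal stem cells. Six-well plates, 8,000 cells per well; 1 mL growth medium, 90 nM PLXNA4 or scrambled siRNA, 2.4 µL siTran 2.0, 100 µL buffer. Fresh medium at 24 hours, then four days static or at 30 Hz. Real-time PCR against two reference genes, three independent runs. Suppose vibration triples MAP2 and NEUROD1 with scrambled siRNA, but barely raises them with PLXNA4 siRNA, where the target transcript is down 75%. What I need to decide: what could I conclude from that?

I first wonder about toxicity, because 8,000 cells in a six-well dish is sparse and each cell receives a generous share of transfection complex. But the scrambled cells get the same reagent, RNA concentration and 24-hour exposure, and they still triple both markers. General transfection damage severe enough to abolish the response would have abolished it there too. Normalising to two reference genes also accounts for simple differences in cell number.

A sequence-specific off-target effect is not covered by that control, and is possible at 90 nM. It would have to injure the cells selectively or suppress this particular response almost completely. With the intended transcript down 75%, I consider PLXNA4 loss the likelier explanation, although a second independent siRNA or a rescue would secure the attribution.

I would conclude that the result supports a requirement for normal PLXNA4 expression in most of the MAP2 and NEUROD1 induction by four days at 30 Hz, comparing each vibrated group with its own static control. That conclusion concerns marker transcripts. It does not establish that PLXNA4 itself senses vibration or that the cells become functional neurons.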